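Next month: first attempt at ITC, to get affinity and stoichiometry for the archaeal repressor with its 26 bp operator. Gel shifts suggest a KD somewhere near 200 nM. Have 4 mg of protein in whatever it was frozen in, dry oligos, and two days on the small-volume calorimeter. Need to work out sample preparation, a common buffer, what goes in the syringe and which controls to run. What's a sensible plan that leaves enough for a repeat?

I'll start with 10 µM protein dimer in the cell and 100 µM duplex in the syringe, assuming one dimer per operator. That gives c around 50 and uses roughly 0.15 mg per run for a 40 kDa dimer, so I can leave half frozen.

Beforehand, I'll anneal about 50 nmol of duplex (95 °C, slow cool), dialyse both partners in one beaker of 20 mM phosphate pH 7.5 and 150 mM NaCl (or my gel shift salt), then spin and measure concentrations, saving the dialysate.

Day one covers buffer into buffer, DNA into buffer, and a 25 °C titration with one discarded 0.4 µl injection and eighteen of 2 µl. Day two is for repeats and scrambled DNA. If heats are tiny, I'll try 35 °C before using more protein.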